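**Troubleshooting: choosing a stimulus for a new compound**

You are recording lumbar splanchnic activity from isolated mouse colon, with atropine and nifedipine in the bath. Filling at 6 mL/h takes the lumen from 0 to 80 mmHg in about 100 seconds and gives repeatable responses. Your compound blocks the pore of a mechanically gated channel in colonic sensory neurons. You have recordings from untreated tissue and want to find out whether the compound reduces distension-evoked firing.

Keep your present ramp.

Brief ramps cause trouble when a drug works by inhibiting substance P release or blocking its NK1 receptor. The firing they evoke has no detectable substance P component, so such a drug can look inactive. It needs a slow distension to 120 mmHg over about 10 minutes, in which roughly a third of the response depends on the peptide.

Your compound, however, blocks a mechanically gated channel. It acts on the conversion of stretch into an electrical signal, which a brief ramp already engages. No peptide has to be released for its effect to show, so proceed as usual.

1. Keep atropine and nifedipine at 10 µM each to suppress contractions, and let resting activity settle.
2. Distend from 0 to 80 mmHg at 6 mL/h. Repeat at a fixed recovery interval until successive responses agree.
3. Apply compound or vehicle to separate preparations, allowing the same equilibration time for each.
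4. Repeat the ramp at the same rate and interval, with treatment still present.
5. Subtract resting firing from the firing at each pressure. Divide by the peak increase during the last pretreatment ramp and multiply by 100.
6. Compare the pressure-response curves and their areas between groups, counting each preparation as one replicate. The vehicle group accounts for drift over time.
7. Compare the volume needed to reach each pressure, because altered compliance could change firing without any action on the nerve.
8. If the compound is reversible, wash it out and check for recovery.

Reduced firing with unchanged compliance is consistent with channel block, although it does not exclude a general fall in excitability. If firing is unchanged, check the concentration, access to the nerve endings, and whether this channel contributes much to the response.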